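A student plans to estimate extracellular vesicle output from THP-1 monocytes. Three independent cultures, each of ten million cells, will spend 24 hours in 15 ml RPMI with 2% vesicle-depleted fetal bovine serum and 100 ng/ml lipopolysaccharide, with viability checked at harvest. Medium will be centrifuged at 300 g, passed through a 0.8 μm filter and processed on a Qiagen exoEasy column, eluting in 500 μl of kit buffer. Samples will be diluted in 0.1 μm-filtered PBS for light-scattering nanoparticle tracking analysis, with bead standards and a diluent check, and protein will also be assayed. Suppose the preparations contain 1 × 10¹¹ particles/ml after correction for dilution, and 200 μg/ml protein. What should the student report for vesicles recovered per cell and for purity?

Let's begin with the arithmetic. We have 5 × 10¹⁰ particles and 100 μg protein in 0.5 ml, giving 5,000 particles per seeded cell and 5 × 10⁸ particles per μg.

To call those THP-1 vesicles, we need vesicles to dominate the scattering material. Tracking works cleanly on beads because every particle is the thing of interest, but it also counts lipoproteins and protein aggregates. Our medium contains 0.3 ml serum, bringing roughly 10 mg protein and particles that survive depletion. Membrane affinity capture is not vesicle-specific, and the column and elution buffer can contribute particles too. Neither beads nor clean PBS tests these sources.

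Could they matter enough? Against a rough benchmark of 10¹⁰ or more particles per μg for clean vesicles, our count explains only about 5 μg of the 100 μg. A 100 nm protein aggregate weighs roughly 0.5 fg, so about 25 μg of aggregated protein could supply the entire count.

We should report 5,000 total particles recovered per seeded cell and 5 × 10⁸ particles per μg, indicating low purity. Vesicles per cell remains undetermined and could be much lower. To estimate it, we need cell-free medium with serum and lipopolysaccharide taken through the whole procedure, an elution buffer blank in both assays, and vesicle-marker counting, ideally after size-exclusion cleanup.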